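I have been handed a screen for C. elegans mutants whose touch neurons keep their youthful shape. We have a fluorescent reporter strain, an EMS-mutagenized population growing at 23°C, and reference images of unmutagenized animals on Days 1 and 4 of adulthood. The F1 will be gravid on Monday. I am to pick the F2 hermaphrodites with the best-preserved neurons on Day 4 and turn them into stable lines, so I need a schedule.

Each pick is useful only if it breeds, and by Day 4 its self-sperm will be mostly gone. Young males are essential. My instinct is also to keep breeding animals away from FUdR, since it stops eggs hatching, but that could cost me lines. One day of FUdR at the onset of adulthood, followed by withdrawal, can give more offspring from aged hermaphrodites than mating alone.

The evidence is thin and the mechanism unknown, so I will pilot it on the unmutagenized strain, pulsed or untreated, each with and without males on Day 4. Viable offspring per hermaphrodite and the fraction producing any will tell me how many to pick. I will also check that the pulse leaves neuron shape alone.

My schedule counts from egg preparation.

1. I bleach the gravid F1 and grow the F2 eggs on seeded, drug-free NGM at 23°C.
2. At 48 hours, I start 25 µM FUdR.
3. At 72 hours, which is Day 1, I wash the worms onto seeded, drug-free plates. They must not stay on the drug as they would in a lifespan assay.
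4. At 144 hours, I score and pick without using sodium azide to immobilize them.
5. I pool the picks with unmutagenized Day 1 males carrying the reporter.
6. I repeat the pulse and selection on the F2 of that cross, where recessive mutations can be homozygous again.
7. When the population clearly looks better than age-matched controls, I isolate 8 to 16 animals and retest their lines on Days 4 and 5.

Afterward, I will image young adults to exclude lines that differ at every age, and measure lifespan and self-reproductive span to exclude generally slow aging. Any candidate with a germline or DNA replication phenotype will need extra care, because the pulse could confound it.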